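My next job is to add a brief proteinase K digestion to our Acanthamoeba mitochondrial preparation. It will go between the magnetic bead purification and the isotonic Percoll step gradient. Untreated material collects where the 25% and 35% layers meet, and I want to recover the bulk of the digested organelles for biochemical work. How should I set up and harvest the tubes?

I need to plan for a lower band. Bead-purified Acanthamoeba mitochondria settle at 35%/50% after a short proteinase K digestion, so harvesting the familiar boundary would miss the main band.

I will build each gradient on 2 mL of 50% Percoll, with 2 mL of 35% and 4 mL of 25% above it, all at 0.28 M sucrose. After an hour at about 42,000 g and 4 °C in swinging buckets, I will locate the band before removing any liquid.

Is this sure to work? I can rely on the shift for tagged, bead-purified mitochondria from Neff trophozoites, and on both membranes looking intact by electron microscopy. What isn't established is the enzyme dose needed to produce it. To check ours, I can split a preparation, omit the enzyme from one half, keep warming, buffers and spins identical, and compare a matrix marker at both interfaces of matched gradients. My working plan is to harvest about 2 mL at 35%/50%.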